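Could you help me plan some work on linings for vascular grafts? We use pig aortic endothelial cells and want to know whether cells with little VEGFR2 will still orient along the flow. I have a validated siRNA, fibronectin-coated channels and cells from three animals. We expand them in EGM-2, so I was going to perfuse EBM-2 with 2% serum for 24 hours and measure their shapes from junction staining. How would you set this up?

Run the knockdown and its control in M199 as well as EBM-2. In human umbilical vein cells, losing VEGFR2 impairs alignment and elongation in M199, even without growth supplements, yet leaves both intact in EBM-2 with 2% serum. Your planned run could therefore give reassurance that holds in only one medium. This behavior rests on one laboratory's work and is not established for pig aortic cells, so treat the following as a pilot.

1. Prepare control, VEGFR2 and Tie-2 knockdowns from each animal, and confirm depletion. The human cells need Tie-2 in both media, making it a sensible positive control to verify in yours.
2. Plate 100,000 cells/cm² on fibronectin and allow 48 hours in EGM-2.
3. Divide every group between the two bases four hours before perfusion. Give both 2% serum and antibiotics, so that serum cannot explain a difference.
4. Shear for 24 hours, starting at 15 dyn/cm². If controls orient poorly, or you suspect altered shear sensitivity, try several magnitudes, always matched across media. Check for cell loss, particularly after Tie-2 knockdown in M199.
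5. Stain VE-cadherin and fit ellipses to more than 500 cells from five or more fields per channel. Divide the long axis by the short axis for elongation, and count parallel and perpendicular cells separately. Summarize each channel.
6. Fit a model containing animal, medium, knockdown and the medium-by-knockdown interaction. Size your main experiment from these estimates.

A defect confined to M199 would mean that the requirement is conditional. Normal remodeling in both media, with good depletion, narrow intervals and a working positive control, would support dispensability under those conditions.

A phospho-VEGFR2 blot cannot replace this comparison, because the receptor can be activated without being needed. Nor should you count on added VEGF to make EBM-2 behave like M199. Performance in an implanted graft will need its own test.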